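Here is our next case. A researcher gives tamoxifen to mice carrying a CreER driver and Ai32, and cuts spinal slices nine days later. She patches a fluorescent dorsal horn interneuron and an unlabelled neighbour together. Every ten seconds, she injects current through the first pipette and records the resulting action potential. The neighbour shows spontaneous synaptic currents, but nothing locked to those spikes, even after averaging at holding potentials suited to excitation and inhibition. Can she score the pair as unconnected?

Some of you will have paused at nine days, and it is worth remembering when that matters. If you rely on light to fire a neuron so soon after inducing Ai32, there may be too little channelrhodopsin to reach threshold. The neighbour then stays quiet because no presynaptic spike ever happened. For that experiment you would allow about three weeks, as a rough guide, and check firing at your chosen flash rate.

Now look at how she stimulates. The current comes through a pipette, and she sees the action potential on every sweep. Ai32 serves only to show her which cell to patch, so the amount of opsin has no bearing on her result. Waiting another fortnight would not make this negative any more convincing.

So yes, she scores the pair as having no detectable connection and moves on to the next. She reports connected pairs over tested pairs, with the ordinary qualification that slicing can cut axons. Her schedule and her reading of the traces can both stand.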